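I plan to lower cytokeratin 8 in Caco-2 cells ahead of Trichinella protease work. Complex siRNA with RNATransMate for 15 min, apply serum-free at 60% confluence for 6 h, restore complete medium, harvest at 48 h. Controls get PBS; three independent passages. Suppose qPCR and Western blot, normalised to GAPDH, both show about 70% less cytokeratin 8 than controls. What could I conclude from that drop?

Your treated cells differ from the PBS controls in receiving transfection reagent and RNA as well as the targeting sequence, and possibly in the six hours without serum. Any of these could shift gene expression, so the question is whether they could plausibly remove 70% of cytokeratin 8. It is an abundant, constitutively expressed structural protein in Caco-2 cells, and mild stress tends to alter its phosphorylation and organisation or leave its level steady or raised. A nonspecific fall of more than threefold in both message and protein, after 42 hours back in complete medium, would probably require marked toxicity or a change in cell state. Delivery effects might move the percentage somewhat, but they are a much less likely explanation than the siRNA cutting its intended target.

Both assays also share GAPDH as their denominator. However, GAPDH would have to rise more than threefold to create this result alone, which is unlikely and would show in your raw Ct values and in equally loaded lanes.

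You could conclude that the transfection lowers cytokeratin 8 mRNA and protein by about 70% relative to PBS-treated cells at 48 hours, very probably mainly through the intended knockdown. That figure describes the whole treatment, since PBS does not isolate the exact sequence-specific share. For the protease experiments, use a non-targeting siRNA delivered identically as the comparator, because binding, permeability or invasion could be more sensitive to transfection than keratin abundance is.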